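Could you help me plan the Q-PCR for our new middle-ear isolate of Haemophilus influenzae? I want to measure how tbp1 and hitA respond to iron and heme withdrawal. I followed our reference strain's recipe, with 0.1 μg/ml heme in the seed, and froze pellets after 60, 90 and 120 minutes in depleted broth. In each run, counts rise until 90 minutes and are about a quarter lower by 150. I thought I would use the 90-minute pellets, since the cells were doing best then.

Please fix the seed culture before relying on any of those pellets. A repeatable late drop, even one this small, puts the earlier harvests in doubt. Heme reserves probably dwindle while cells still form colonies, so RNA can be too erratic for Q-PCR at the very top of the curve. Counts cannot tell you whether the 60-minute pellets escaped.

Grow new seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD, comparing 0.1, 0.5 and 2 μg/ml heme. I would expect you to need about 2, although that needs testing in your isolate. Wash once in PBS with 0.1% gelatin, then inoculate about 2 × 10⁷ CFU/ml into heme-free broth containing NAD and 150 μM deferoxamine.

Plate every half hour to 180 minutes, and compare total RNA and target yields between independent cultures at all three harvest times. Adopt the lowest seed level that sustains counts, gives consistent RNA, and shows hitA, tbp1 and hxuC rising on withdrawal and falling on restoration while ompP2 holds steady. Then collect fresh pellets.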